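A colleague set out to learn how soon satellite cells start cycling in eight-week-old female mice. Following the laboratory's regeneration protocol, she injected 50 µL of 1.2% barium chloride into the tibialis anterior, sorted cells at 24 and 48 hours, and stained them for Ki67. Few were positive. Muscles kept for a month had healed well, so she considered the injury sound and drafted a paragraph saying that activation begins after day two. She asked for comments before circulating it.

The conclusion should wait for a repeat with 10 µL. An injection of 50 µL destroys most satellite cells within the first day and holds back division in those that remain. Her slow activation may therefore be a product of the dose. Percentages conceal the loss, since they look the same whether they come from a full population or a remnant.

The healed muscles offer no reassurance on this point. Proliferation after large and small injections converges around day four, which is why a protocol can serve regeneration work well and still mislead on day one. Changing agents would not rescue her either, as cardiotoxin has the same dependence on volume and severe freezing kills nearly all the cells.

I would ask her to proceed as follows. With the mice anaesthetised and given analgesia, she should measure 10 µL of the same 1.2% solution in a microsyringe fitted with a 30-gauge needle. The customary delivery runs along the muscle's length, takes about ten seconds during withdrawal, and ends with a pause before the needle comes out.

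She should first collect pilot muscles at 18 and 48 hours, plus uninjured controls, and divide cells per injured muscle by cells per uninjured muscle. Even this dose will cost about half the population. Pax7-stained sections should retain roughly a third to a half at 18 hours, and much less calls for a look at her technique. Sections from several levels will also reveal undamaged patches, which she should address by repositioning the needle before adding volume.

For the main experiment, muscles per sample equals cells required divided by a cautious pilot yield, provisionally 1,800. She can expect about a fifth of cells to be Ki67-positive in the first two days, and should describe them as cycling survivors, with absolute counts beside each percentage. Her pilot matters because 10 µL has only narrow support and is not a proven optimum.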